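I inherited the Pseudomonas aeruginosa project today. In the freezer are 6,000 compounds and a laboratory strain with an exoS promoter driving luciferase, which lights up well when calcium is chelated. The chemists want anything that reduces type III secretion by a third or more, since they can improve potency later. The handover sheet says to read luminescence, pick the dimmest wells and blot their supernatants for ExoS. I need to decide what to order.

Above all, I need a secretion measurement for every compound. Export affects this promoter only through feedback. In Yersinia, such feedback seems to need roughly 70% inhibition, so halving secretion can leave a reporter unchanged, whatever cutoff I choose. That figure is tentative and may not transfer, so I'll titrate a partial inhibitor and compare luminescence with blots. Unless they track each other, I'll run a supernatant ExoS immunoassay on all 6,000, subtract the secretion-null background, and normalize to density and vehicle. Repeatable drops of about 30% will advance, even from bright wells.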